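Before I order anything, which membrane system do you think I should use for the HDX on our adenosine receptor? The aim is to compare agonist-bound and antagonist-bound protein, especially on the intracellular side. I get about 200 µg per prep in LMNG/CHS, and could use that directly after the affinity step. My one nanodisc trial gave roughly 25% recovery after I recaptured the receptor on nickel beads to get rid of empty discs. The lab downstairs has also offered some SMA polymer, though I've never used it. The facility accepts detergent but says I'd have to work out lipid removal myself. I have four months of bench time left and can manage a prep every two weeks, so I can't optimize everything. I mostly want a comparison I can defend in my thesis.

I'd stay with LMNG/CHS. It is well established for GPCR HDX, and your facility accepts it. Nanodiscs would leave about 50 µg per prep and need lipid removal, while SMA adds polymer cleanup and can restrict receptor movement.

With eight preps at most, I'd work like this:

1. Spend two on digestion and quality checks, adding size exclusion to remove aggregates and confirming ligand binding. Start with a cold pH 2.5 quench giving 100 mM TCEP and 1 to 2 M urea. Check coverage of the intracellular loops and the ends of TM5, TM6 and TM7.
2. Use three as independent replicates, splitting each between ligands so the detergent matches. At 2 to 3 µg per injection, two states at 10, 100, 1,000 and 10,000 seconds in triplicate need 50 to 75 µg.
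3. Keep three for failures and follow-up.

Preincubate for 30 minutes, match DMSO, and include ligand in the deuterated buffer to keep occupancy above 95%. Wash out any purification ligand, such as theophylline, first. If you elute with imidazole, remove it from every prep by size exclusion, since equal carryover cancels only if both states respond to it equally. It may not affect your receptor, but test both ligand states with and without it before using eluate directly.

Agonist alone may produce only modest intracellular changes, so a spare prep could go on adding the matching mini-G protein as an active-state reference, remembering that it also protects its own binding site. Nanodiscs are worth revisiting only if the receptor proves unstable in detergent or your thesis claim depends on lipids.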